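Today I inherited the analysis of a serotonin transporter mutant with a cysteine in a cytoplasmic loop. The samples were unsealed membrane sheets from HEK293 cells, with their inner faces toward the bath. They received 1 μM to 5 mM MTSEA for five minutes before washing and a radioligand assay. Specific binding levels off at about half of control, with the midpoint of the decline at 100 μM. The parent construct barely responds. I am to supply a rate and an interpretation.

Before I interpret a half effect, I need to know whether the reagent could reach all the protein. In whole cells that would worry me, since the plasma membrane can keep even millimolar MTSEA from modifying an internal cysteine. Untouched transporters then look like residual activity, and I would have to raise the detergent until it stopped limiting inhibition.

These are open sheets, though, and the cytoplasmic face already sits in the reagent solution. Detergent has no barrier to remove, so I will skip that titration and analyze the curve as it stands.

The exposure was 300 seconds and the midpoint is 0.0001 M. Using k = ln(2)/(t × IC50), I get 0.693/(300 × 0.0001), or about 23 M⁻¹ s⁻¹. The nearly flat parent curve lets me assign the reaction to the introduced cysteine. Since further MTSEA causes no further loss, I will report that the modified transporter retains about half its binding under these assay conditions. I will make no claim that the residue contacts the ligand.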